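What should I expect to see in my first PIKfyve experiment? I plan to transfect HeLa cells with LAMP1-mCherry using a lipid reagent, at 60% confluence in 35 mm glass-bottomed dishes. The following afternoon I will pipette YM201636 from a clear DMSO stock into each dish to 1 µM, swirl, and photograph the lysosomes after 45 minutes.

That depends on the liquid you are pipetting into, which still holds the ingredients of an earlier procedure. A compound that dissolves perfectly in its own tube need not stay dissolved in such a mixture, so the calculated concentration is only an upper limit.

YM201636 has been seen to precipitate readily in the presence of transfection reagents, and yours will still be in the dish. The reason and the size of the loss are unknown. Properly delivered, 1 µM for 45 minutes gives HeLa cells just a few small vacuoles. With your plan you may see fewer or none, varying by dish, and wrongly blame the stock. Waiting for vacuoles to appear wouldn't settle things, since even 100 nM has mild effects by four hours.

Warm at least 8 mL of complete medium per dish. Remove the old medium, add about 2 mL without drug, rock and aspirate, for at least three washes, never letting the cells dry. Do the same for a transfected vehicle control. Then add YM201636 already diluted in fresh medium and start your 45 minutes. Compare the two dishes for new particles after dosing and before photographing, and if you find any, repeat with extra washes at the same dose.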